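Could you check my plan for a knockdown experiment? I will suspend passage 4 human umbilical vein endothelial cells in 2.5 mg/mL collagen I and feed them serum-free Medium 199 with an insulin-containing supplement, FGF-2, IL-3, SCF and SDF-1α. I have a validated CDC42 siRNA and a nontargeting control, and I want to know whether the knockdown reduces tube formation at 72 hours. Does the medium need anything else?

Your medium is suitable as it stands. Those five factors fall short with human dermal lymphatic endothelial cells, which mostly make cords that seem to come apart in serum-free gels. Such cultures get forskolin, IBMX, SB239063 and tubacin from the first feed to help them open lumens. Your cells come from umbilical vein, so they are the blood endothelium this medium was designed for.

Seed both siRNA groups at 2 million viable cells/mL and let the collagen set for 30 minutes. Feed straight away with your supplemented medium, using FGF-2 at 50 ng/mL and IL-3, SCF and SDF-1α at 40 ng/mL each. Keep spare cells to verify the knockdown. Renew the medium at 48 hours and fix at 72 hours.

Stain for CD31, check for lumens in confocal cross-sections, and measure tube area at positions chosen beforehand. Repeat with independent transfections, comparing each knockdown with its own nontargeting control. Leave the four drugs out, since they would alter signaling and the cytoskeleton and make your phenotype harder to interpret.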